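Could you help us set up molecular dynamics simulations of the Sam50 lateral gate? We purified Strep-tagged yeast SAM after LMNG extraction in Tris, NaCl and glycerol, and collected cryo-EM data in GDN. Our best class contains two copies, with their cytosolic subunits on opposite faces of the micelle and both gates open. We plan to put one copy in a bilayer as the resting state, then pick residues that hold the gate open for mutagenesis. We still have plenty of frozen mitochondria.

Get a structure of a single complex before you simulate. All SAM copies face the same way in the outer membrane, so your inverted pair almost certainly formed after extraction. Such pairs join through exposed barrel edge strands, and the partner may be what holds each gate open. Deleting it from the coordinates leaves that distortion in your starting model. You could search your images for unpaired particles, but that may discard most of the data.

The change that matters is having 200 mM arginine present before detergent touches the membranes. Whether it can undo existing pairs is unknown, so thaw fresh mitochondria. Keep everything chilled, and recheck each buffer's pH once the arginine is in.

Bring the membranes to roughly 10 mg/mL protein in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 10% glycerol, protease inhibitors and 200 mM arginine. Then add LMNG to 2% and mix for 1.5 hours. Load the cleared extract onto Strep-Tactin. Wash in 100 mM Tris-HCl pH 8.0, 150 mM NaCl, 1 mM EDTA, 0.02% GDN and 200 mM arginine, and supplement this with 2.5 mM desthiobiotin to elute. Gel filtration needs only 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN. Take the peak to 5–6 mg/mL.

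Process a portion without arginine too, and compare eluates and concentrates by blue-native PAGE. The evidence comes from one fungal complex, so measure the shift for yours and expect it to be incomplete. Settle on the lowest dose at which single copies dominate, verify the subunits by SDS-PAGE, and watch for surviving pairs during 2D classification.

Build your simulation model from the new map. If its gate is closed, mutations chosen from the old map could have targeted a purification artifact. If it remains open, you have much firmer grounds for your plan.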